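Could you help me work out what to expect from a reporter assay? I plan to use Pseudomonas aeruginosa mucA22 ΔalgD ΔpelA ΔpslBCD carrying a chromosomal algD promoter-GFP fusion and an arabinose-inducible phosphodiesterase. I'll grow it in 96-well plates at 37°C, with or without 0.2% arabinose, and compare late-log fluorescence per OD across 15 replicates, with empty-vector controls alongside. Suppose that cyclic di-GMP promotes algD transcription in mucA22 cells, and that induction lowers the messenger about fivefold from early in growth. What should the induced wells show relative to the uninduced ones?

Let's start with the chain of events. In mucA22 cells, AlgU is largely free, so the algD promoter starts out active and we have plenty of signal to lose. Induction lowers cyclic di-GMP, transcription falls, and less GFP is made. If we got a misleading answer despite clean empty-vector controls, where would it have come from?

One candidate is the strain itself. Pel and Psl are tied to cyclic di-GMP signalling, and Psl can feed back to raise the messenger, so deleting them might shift the baseline. But both sets of wells share the deletions, and we are given that the messenger falls fivefold and promotes transcription. To erase the effect, the deletions would have to break that regulation or leave the messenger below its responsive range. These genes mainly act downstream, so that is unlikely. Removing them also makes OD more trustworthy.

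The other candidate is GFP inherited from the bright starter culture, since it persists after transcription drops. Growth dilutes it, though. After roughly four or five doublings, only about 3–6% of the original amount per cell remains. That softens the difference slightly, and would hide it only with a heavy inoculum or very late induction.

So we should expect clearly lower late-log fluorescence per OD in the induced wells, with little or no arabinose effect in the empty-vector controls. The gap should open as the cells grow. It needn't be fivefold, because the promoter need not respond proportionally and probably retains some AlgU-driven activity.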